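How can a careful survey miss a parasite that is there? When red deer are skinned, nodules of one Onchocerca worm come away with the hide, while those of another mostly stay on the carcass. Inspecting only hides undercounts the second species. Preparation has sorted the targets before anyone starts counting.

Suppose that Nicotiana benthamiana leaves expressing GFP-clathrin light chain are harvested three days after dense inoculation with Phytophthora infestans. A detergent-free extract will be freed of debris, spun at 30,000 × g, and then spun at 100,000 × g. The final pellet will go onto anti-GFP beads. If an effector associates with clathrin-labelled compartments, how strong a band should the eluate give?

This procedure also divides a specimen and examines one part, so anything favouring the other part will be underreported.

| Deer | Leaves |
|---|---|
| Skinning | The 30,000 × g spin |
| Inspected hide | Fast pellet |
| Ignored carcass | Slow pellet |
| Missed worms | Effector with larger compartments |

Expect a faint band or none, easily misread as no association. The analogy only says where to look. It is a particular fact of these leaves that effectors co-purify mainly from the slow pellet, probably because plant vesicles keep some clathrin as far as the early endosome.

Simply looking at both parts won't suffice here, since both crude pellets can contain bait and effector. Resuspend the 30,000 × g pellet without detergent and immunopurify it as the primary fraction. Capture the fast pellet separately, and compare eluates from equal amounts of tissue.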